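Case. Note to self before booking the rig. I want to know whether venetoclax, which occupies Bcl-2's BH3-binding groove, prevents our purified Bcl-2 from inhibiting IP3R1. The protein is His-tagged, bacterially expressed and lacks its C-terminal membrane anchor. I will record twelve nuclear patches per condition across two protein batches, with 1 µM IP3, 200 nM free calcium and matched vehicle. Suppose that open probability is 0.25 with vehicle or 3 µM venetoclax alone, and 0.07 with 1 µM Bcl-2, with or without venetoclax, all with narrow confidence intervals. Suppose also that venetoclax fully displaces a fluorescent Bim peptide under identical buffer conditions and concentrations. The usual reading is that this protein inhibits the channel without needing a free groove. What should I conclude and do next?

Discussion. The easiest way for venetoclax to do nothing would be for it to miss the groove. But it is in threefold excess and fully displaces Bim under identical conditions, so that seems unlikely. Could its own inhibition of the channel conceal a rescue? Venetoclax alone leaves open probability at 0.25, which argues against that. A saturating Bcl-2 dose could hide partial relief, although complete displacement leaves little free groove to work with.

Does the missing anchor matter? Removing it could lower the protein's concentration at the membrane or change its orientation, so a truncated protein that did nothing would be hard to interpret. But this one takes open probability from 0.25 to 0.07, a fall of about 70 percent. The activity that venetoclax is being asked to block is plainly present, and the same construct is used with and without the drug. The truncation limits how far the result extends to cells, but it leaves this comparison intact.

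Nor does anything point to a faulty preparation. The vehicle is matched, free calcium is fixed, and the effect holds with narrow intervals across two batches. Inhibition with a filled groove is also physically reasonable, since a small drug covers only one patch of the protein and leaves other surfaces, including the BH4 region, available to the channel.

So book the rig and run the experiment as designed. If the numbers come out as supposed, conclude that this purified, anchorless Bcl-2 inhibits IP3R1 with its groove occupied, under these recording conditions. That does not identify the surface responsible, so the next step is domain mapping, starting with BH4 mutants in the same construct and the same patch assay.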